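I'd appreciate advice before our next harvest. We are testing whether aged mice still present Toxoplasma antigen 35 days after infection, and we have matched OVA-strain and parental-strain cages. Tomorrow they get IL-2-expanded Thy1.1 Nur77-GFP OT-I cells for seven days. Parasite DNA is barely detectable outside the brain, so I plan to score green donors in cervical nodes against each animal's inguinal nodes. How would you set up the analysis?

Add CellTrace Violet before tomorrow's injection and base your conclusion on its loss. By day seven, antigen can raise complete dilution roughly four- to sixfold without any visible GFP difference. That caution rests on limited evidence, so see whether GFP distinguishes your cages before trusting it.

Change your comparator too, because inguinal nodes can be as positive as cervical ones even with your PCR findings. Score the dye-negative percentage of Thy1.1 cells, and compare each site with the same site in parental-strain mice. Call recognition when the OVA group is repeatedly higher.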